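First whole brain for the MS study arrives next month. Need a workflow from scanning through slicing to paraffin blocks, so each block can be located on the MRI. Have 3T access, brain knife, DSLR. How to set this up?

I'd scan the brain fixed, slice it in a guide, and use slab photographs to link blocks to the MRI. Rehearse on a sheep brain first.

1. Suspend the brain by the basilar artery in 10% neutral buffered formalin for about four weeks, changing it weekly.
2. Soak it in PBS for several days to recover T2, then immobilise it in Fluorinert or Fomblin, working bubbles out of the ventricles. PBS is cheaper but gives a bright background.
3. Scan at room temperature, with 3D T2 and multi-echo gradient echo at 0.5 to 0.7 mm isotropic. Clinical FLAIR settings transfer poorly to fixed tissue.
4. Remove the hindbrain and cut 10 mm coronal slabs between guide rails, in single strokes. For small lesions, 5 mm slabs in a cutting box printed from the MRI are better.
5. Photograph both faces from directly overhead, with slab number, side marker and a ruler level with the surface.
6. Match each photo to an oblique MRI plane using landmarks in 3D Slicer. Do this before sampling, since many lesions are invisible grossly. Where contours disagree, add a smooth 3D warp, allowing 6 to 7 mm through the plane. The hemispheres may gape or slide front to back during cutting, so if one side or the midline stays off, mask and fit each separately and blend the transforms, especially for callosal or cingulate blocks.
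7. Cut blocks, rephotograph them in place, trim to 4 mm and ink the back.
8. Process, embed and photograph each block face, recording section depths. Register LFB and PLP sections through the block and slab photos, allowing for shrinkage.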